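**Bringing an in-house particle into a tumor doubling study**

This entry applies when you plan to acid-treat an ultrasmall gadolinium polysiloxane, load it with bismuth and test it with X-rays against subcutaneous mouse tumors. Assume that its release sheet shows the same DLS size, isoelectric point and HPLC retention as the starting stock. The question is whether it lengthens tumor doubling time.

1. Leave the irradiation time open, because such a derivative can match its stock on paper yet persist much longer in blood and tumor.
2. Inject equal mass doses of each intravenously, so that their kinetics are comparable.
3. Measure blood, tumor and organ metals by ICP-MS at 1, 4 and 24 hours and 7 days to follow clearance. Use three mice per formulation per time, plus uninjected controls.
4. Schedule from those curves, since metal amplifies dose wherever it is irradiated. Treat fast-clearing particles at their tumor peak (initially 30 minutes) and retained particles after blood clears (initially 24 hours).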